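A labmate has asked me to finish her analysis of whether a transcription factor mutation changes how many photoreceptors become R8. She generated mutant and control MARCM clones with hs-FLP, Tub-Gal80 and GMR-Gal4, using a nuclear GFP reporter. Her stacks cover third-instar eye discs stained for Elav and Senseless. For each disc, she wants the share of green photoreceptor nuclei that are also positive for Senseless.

Can I take green to mean clonal here? With this driver in larvae, Bolwig's nerve can be labeled regardless of Tub-Gal80. That matters when someone uses membrane GFP to count axons, because the nerve adds a projection through the stalk and into the brain. These data, however, are nuclei in the disc. The nerve's cell bodies lie far forward near the mouth hooks, so it cannot add a nucleus to my tally. The ordinary count is right.

I will hide the genotype labels and choose the same range of ommatidial rows in every disc, far enough behind the furrow for the reporter to be clearly visible. Within that region, I will mark each nucleus positive for both GFP and Elav, stepping through the sections to avoid counting it twice. Then I will record whether it contains Senseless, using one threshold rule throughout.

Dividing the triple-positive nuclei by all GFP-positive, Elav-positive nuclei gives the number she wants. I will compare mutant and control values with each larva as one replicate.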